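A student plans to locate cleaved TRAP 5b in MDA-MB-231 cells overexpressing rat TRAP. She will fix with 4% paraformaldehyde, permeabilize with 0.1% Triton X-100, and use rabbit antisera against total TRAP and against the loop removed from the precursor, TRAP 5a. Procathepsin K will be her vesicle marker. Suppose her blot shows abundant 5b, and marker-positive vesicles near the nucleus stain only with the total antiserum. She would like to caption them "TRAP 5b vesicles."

**1. Would those observations justify her caption?**

No. Mock-transfected MDA-MB-231 cells contain a little precursor and no 5b detectable by blot, yet the total antiserum stains procathepsin K-positive vesicles in them that the loop antiserum misses. Her pattern therefore appears without detectable cleavage. The loop might be hidden, or the antisera might differ in sensitivity or specificity, but the cause is unsettled. Her blot shows that 5b is somewhere in the cells without placing it in those vesicles.

**2. What should she run, and how should she measure it?**

Above all, she needs cells with precursor but no detectable cleaved form. She should confirm that her mock-transfected cells qualify on a reducing blot, then fix and stain them beside the overexpressing cells. Each antiserum goes on its own coverslip with the procathepsin K co-stain, and she collects z-stacks at matched settings.

Next she sums each stack, outlines each cell's cytoplasm, and calculates the coefficient of variation as 100 × standard deviation / mean pixel intensity. Higher values mean more punctate staining. She can also calculate the three-dimensional Pearson correlation with procathepsin K from the unsummed stacks. The mismatch shows up as a total-TRAP signal that is more punctate and better correlated with the marker than the loop signal.

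Odanacatib-treated overexpressing cells are no substitute for this control. Cleaved TRAP persists after 24 hours with this cathepsin K inhibitor at 100 nM, and the N-terminal fragment increases.

**3. How does the control decide the caption?**

A provisional 5b assignment would be reasonable if the control stained brightly enough to judge and the mismatch appeared only alongside cleavage. With these cells and antisera, she should expect the control to show the mismatch too. If it does, or if she has no usable control, she should write "vesicles stained by the total-TRAP antiserum" and leave the isoform unassigned.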